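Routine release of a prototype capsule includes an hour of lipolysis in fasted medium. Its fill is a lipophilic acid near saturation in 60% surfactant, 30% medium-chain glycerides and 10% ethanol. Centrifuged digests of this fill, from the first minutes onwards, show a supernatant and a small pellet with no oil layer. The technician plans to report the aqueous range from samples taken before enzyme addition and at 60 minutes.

Rejecting this plan for missing a deep early trough would be a mistake. That trough occurs when digestion of lipid-rich fills temporarily traps drug in dense oil. This surfactant-rich fill forms none, so expect only a modest decline.

1. Keep both planned times, because there is no temporary oil phase to catch.
2. Stop lipase promptly and spin the tubes alike, so that handling does not alter the comparison.
3. Calculate 100 × aqueous / total with dilution corrected, so that added liquid is not counted as drug loss.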